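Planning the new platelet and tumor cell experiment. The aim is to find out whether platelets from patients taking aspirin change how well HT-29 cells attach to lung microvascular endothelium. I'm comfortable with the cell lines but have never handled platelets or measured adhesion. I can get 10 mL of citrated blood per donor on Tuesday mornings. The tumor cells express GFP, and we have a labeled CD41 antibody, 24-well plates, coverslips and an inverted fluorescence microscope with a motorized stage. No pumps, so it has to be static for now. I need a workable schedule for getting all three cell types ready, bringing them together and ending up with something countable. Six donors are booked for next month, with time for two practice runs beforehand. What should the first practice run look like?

Use one healthy, aspirin-free donor, and aim to get resting platelets and a countable baseline. Compare HT-29 alone, with resting platelets, and with TRAP-6-activated platelets (20 µM), on resting and TNF-treated endothelium. Triplicates take 18 wells.

- On Friday, seed about 50,000 endothelial cells per gelatin-coated coverslip, and split HT-29 to reach 70–80% by Tuesday. Feed and check confluence on Monday.
- On Tuesday at 8:00, add 10 ng/mL TNF alpha to half the wells.
- At 9:00, spin fresh blood at 200 g for 15 minutes without the brake. Take the upper two thirds of the plasma, add 1 µM PGE1, and spin at 800 g for 10 minutes. Wash once with PGE1 present, resuspend in calcium-free Tyrode's without it, count, and rest for 30–60 minutes. Use room temperature and wide-bore tips, since cold and shear activate platelets.
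- At 11:00, detach HT-29 with Accutase and strain to single cells.
- At 11:40, mix 200,000 HT-29 with 20 million platelets per mL in serum-free medium containing calcium and 0.1% BSA. Add TRAP-6 where needed and incubate for 15 minutes at 37°C.
- At noon, rinse the endothelium and add 500 µL per well. After 30 minutes, wash gently three times, fix in 4% paraformaldehyde for 10 minutes, and stain with anti-CD41 and DAPI.

TRAP-6 also activates endothelium, so use the six spare wells for matching controls without platelets.

Image ten preset fields per well at 10×, counting GFP cells, clusters and the CD41-coated fraction over intact monolayer. Aim for roughly 50–200 cells per field. Resting platelets should swirl when held to the light. If they clump, add ACD before pelleting next time.

Use the second run to adjust cell numbers and compare 100 µM aspirin with vehicle, added to the platelet-rich plasma for 30 minutes. Include arachidonic acid as an agonist, because strong TRAP-6 stimulation largely bypasses aspirin. For the study, normalize to each day's HT-29-only wells and treat donors as your replicates.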